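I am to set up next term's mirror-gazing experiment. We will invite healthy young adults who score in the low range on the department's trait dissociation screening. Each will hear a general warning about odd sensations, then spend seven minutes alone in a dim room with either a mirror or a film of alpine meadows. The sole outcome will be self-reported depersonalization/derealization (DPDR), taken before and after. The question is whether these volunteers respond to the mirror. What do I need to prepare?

My first thought is whether the film will move the scores by itself. Nature footage watched alone in dim light does raise DPDR in people with average or high trait dissociation, which can conceal a mirror effect. It also increases absorption regardless of trait level. With a mixed sample I would give the control group a factual article.

But everyone here will be a low scorer, and low scorers show no detectable DPDR rise with video. Absorption is not among our outcomes. The meadows are therefore a reasonable control, and I have no cause to replace them.

I need the same room, lamp setting, warning and timing for both groups, plus a random allocation list. I will subtract each person's first DPDR score from the second and compare the mean changes, with a confidence interval. Mirror gazing does not reliably raise DPDR in low dissociators, so I should be ready for little or no difference, and I will confine the conclusion to that population. I am booking the room and keeping the film.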